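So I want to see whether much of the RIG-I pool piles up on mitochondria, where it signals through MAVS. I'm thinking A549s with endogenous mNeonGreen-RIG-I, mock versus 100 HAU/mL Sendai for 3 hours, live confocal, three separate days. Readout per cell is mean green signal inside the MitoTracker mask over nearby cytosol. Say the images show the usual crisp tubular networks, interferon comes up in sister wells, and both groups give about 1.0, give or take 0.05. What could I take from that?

I'll start with the green signal itself. It comes from RIG-I at endogenous levels, so there is no overexpressed excess to swamp recruitment. Some could be autofluorescence or freshly made protein that hasn't bound RNA, but provided the cells are clearly brighter than untagged ones, that only modestly dilutes a shift. The receptor then needs to meet viral RNA. Interferon in sister wells doesn't prove that every imaged cell responded, but 100 HAU/mL Sendai is a strong stimulus that should reach most cells, and a minority with heavy recruitment would show as a tail in the per-cell values.

Next I ask whether activated RIG-I could reach MAVS and still fall outside the mask. Some MAVS sits on peroxisomes, and MitoTracker can be lost from depolarised mitochondria. But most MAVS is on the outer mitochondrial membrane, which confocal imaging barely separates from the dye, and the same goes for adjoining ER contacts. Crisp tubular networks tell me the staining has held up, so I doubt that the mask misses much.

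Finally, the signal becomes a ratio, and blur mixes cytosol into the mask. Could that hide a pile-up? If the mask covers roughly 10 to 20% of the cytoplasm, moving a tenth of the pool into it would give a ratio of roughly 1.5 to 2. Even if blur halved that excess, it would stand well clear of 0.05. Exclusion of RIG-I from the matrix lowers the baseline slightly, but does so in mock cells too.

So I'd take the result at face value: at 3 hours, with the interferon response under way, the bulk of RIG-I does not accumulate on mitochondria, and any net recruitment is roughly a few percent of the pool at most. That is fully compatible with signalling through MAVS by a small fraction or through brief contacts, and it leaves later times open.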